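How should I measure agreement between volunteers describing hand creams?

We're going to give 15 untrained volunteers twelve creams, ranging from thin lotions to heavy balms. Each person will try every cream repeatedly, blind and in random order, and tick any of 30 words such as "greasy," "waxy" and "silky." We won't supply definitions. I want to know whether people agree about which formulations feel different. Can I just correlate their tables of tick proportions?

Your volunteers will each decide what the words mean. If one starts ticking "greasy" at the same cream where another starts ticking "waxy," their shared boundary falls in different columns, and correlating the tables misses it. This happens with electrically evoked touch. It isn't established for things rubbed on the skin, so test for it.

For each volunteer, take every pair of creams, square the differences in each word's proportion, sum them and take the square root. That gives 66 distances, with no self-comparisons. Calculate Pearson's r between these lists for each pair of volunteers, alongside your word correlations.

Get chance levels for both measures by repeatedly shuffling one person's cream labels, first across all creams and then within groups such as lotions and balms.

If words agree equally well, use either measure. If neither beats chance, compare halves of each person's trials before concluding that people disagree. If distances beat words and chance only overall, report a shared split between groups. If they also win within groups, report agreement on finer differences.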